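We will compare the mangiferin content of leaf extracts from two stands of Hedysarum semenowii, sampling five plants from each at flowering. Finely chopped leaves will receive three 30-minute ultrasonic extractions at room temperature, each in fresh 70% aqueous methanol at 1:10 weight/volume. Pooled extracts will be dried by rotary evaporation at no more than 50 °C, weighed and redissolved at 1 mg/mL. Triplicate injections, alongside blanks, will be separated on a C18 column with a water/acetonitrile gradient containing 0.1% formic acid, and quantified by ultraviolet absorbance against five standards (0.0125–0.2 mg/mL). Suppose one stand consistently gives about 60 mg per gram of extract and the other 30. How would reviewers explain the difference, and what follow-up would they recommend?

Aqueous methanol extracts sugars, salts and other phenolics along with mangiferin, so its strength affects both the analyte recovered and the extract mass. Both stands receive the same solvent, however, and three fresh portions should recover most of the mangiferin. Differences in leaf moisture would shift the solvent composition by only a few percentage points, mainly in the first extraction, which is very unlikely to halve recovery.

Chopping releases oxidative enzymes, sonication warms the bath, and evaporation leaves a water-rich residue from which mangiferin can precipitate onto the flask. Yet methanol suppresses those enzymes, and this C-glucoside resists hydrolysis and tolerates 50 °C and dilute formic acid. Provided the whole residue is recovered and redissolved in aqueous methanol, the resulting 0.06 and 0.03 mg/mL should remain dissolved and sit well inside the calibration range. The C18 column could leave isomangiferin incompletely resolved, which merits a peak identity check, but a hidden contribution would have to equal half the larger peak to explain the gap.

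Weighing counts everything nonvolatile, including retained water. One stand would need to yield twice as much extract per gram of leaf for this dilution to account for the entire difference. That is unlikely for the same organ at the same stage, and the recorded weights allow it to be checked.

Reviewers would most likely accept a real, roughly twofold difference in the extracts and attribute it to different mangiferin accumulation, arising from genotype or site conditions such as light, altitude, water and soil. Two stands cannot separate those causes. They would recommend also reporting extraction yield and content per gram of dry leaf, confirming the peak by mass spectrometry and an isomangiferin standard, and checking spike recovery. Sampling more stands and seasons with environmental measurements, followed by a common-garden trial, would then show whether the difference is inherited or induced.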